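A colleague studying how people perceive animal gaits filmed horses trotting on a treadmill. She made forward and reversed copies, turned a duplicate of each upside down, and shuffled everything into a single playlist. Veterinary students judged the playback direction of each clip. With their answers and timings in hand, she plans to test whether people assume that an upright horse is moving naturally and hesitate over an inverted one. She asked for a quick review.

These answers come from viewers who see two kinds of oddness varying together but are asked about only one. Orientation may leak into their direction judgments, and repeated flips may slow them, so the playlist itself could produce both predicted effects. She should repeat the task in single-orientation blocks, with half the students starting upright, half starting inverted, and direction still shuffled. Her sensitivity comparison is reportable, but claims about bias and hesitation should await that control. The concern comes from human faces and is untested with horses, which the repeat would help address.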